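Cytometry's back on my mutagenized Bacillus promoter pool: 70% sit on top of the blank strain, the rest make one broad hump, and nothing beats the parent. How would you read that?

I'd suspect too many mutations per promoter, with most variants dead and the rest weakened to varying degrees. A broad hump is normal for a mixed pool, and finding nothing better is unsurprising if the parent is already strong. However, 70% dark would be high for only one or two changes per promoter, so check the library before interpreting it biologically.

Sequence about 20 dark and 10 fluorescent clones across the promoter and reporter, and measure them individually beside the parent. That should separate these possibilities:

1. The mutation load is too high. Dark clones will carry multiple changes, often in the −35 or −10 boxes, or spacer indels. Rebuild with one to three changes each, using less doping, or more template and fewer error-prone cycles.

2. Many cells lack a working reporter. Look for empty vector, reporter mutations or incorrect integration. Mutagenize only the promoter and reclone into verified backbone. If the pool passed through E. coli, check it there too, since strong Bacillus promoters can be selected against.

3. Weak promoters are hidden by autofluorescence. This is likely if the parent is only about tenfold above blank or less. Use a low-fluorescence medium and a stronger ribosome binding site or brighter reporter.

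4. The culture contains spores, dead cells or cells in an off state. The parent grown alongside should then show a dark fraction too. Repeat in the growth phase where the promoter is active, with a viability stain.

Rare improvements could still be hiding in the tail. Sort the brightest 1%, regrow, sort again and test individual clones, gating on pulse width because Bacillus chains masquerade as bright cells. Check that the parent is on scale, too. If nothing wins, keep the core boxes and vary the UP element and extended −10 region. If you just want a graded set, sorting the hump into four to six bins may already give you one.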